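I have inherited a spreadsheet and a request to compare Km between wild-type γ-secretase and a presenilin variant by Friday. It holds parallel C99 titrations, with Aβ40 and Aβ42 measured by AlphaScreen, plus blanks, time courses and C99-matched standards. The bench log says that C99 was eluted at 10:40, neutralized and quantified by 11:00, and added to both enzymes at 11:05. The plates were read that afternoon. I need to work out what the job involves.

Most people would begin by reading concentrations off the standards and fitting a hyperbola for each enzyme. Is there any reason for me to do otherwise?

There would be if the substrate had come out of the freezer. Stored C99, particularly after a week or more at −80°C, can give a convincing plateau above a ragged or stepped low end. Aggregates linking the beads are the suspected cause, and synthetic peptide would not warn me. In that situation I would want proportional dilution of real reactions before trusting a fit.

However, the log puts just twenty-five minutes between elution and reaction. This material was never stored, so I will do the standard analysis on the data I have.

First, I will calibrate each peptide against its own standards. They already contain matching C99, which takes care of competition for the N-terminal antibody. I will flag wells outside the linear range, correct for blanks and multiply by the dilution factors.

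Second, I will turn concentrations into rates, using the time courses to confirm that sampling fell in the linear phase. I should allow for initial delays of around 10 minutes for Aβ40 and 30 for Aβ42.

Third, I will fit v = Vmax[S]/(Km + [S]) to each enzyme and product, making four fits. I will look over the residuals and make sure each titration brackets its Km.

Fourth, I will calculate the ratio of variant to wild-type Km for each peptide, with a confidence interval. The enzymes ran together on the same substrate, so the comparison is fair, although the intervals describe only this run.

Finally, I will label the constants as apparent and keep the products separate, since Aβ40 makes up less of the total at higher substrate. I can start fitting now.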